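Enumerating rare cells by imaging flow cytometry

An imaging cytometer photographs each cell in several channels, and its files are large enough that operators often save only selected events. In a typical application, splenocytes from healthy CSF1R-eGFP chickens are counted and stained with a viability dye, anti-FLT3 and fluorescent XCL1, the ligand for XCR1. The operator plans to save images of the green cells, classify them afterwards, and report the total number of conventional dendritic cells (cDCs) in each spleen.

A total obtained this way would be roughly 20% too low, however convincing the images looked. Some splenic cDCs show little or no eGFP even though they carry as much surface CSF1R as their green counterparts. No later analysis can recover cells that were never saved.

Collect events by brightfield size instead, with no condition on the green channel. Select focused single cells and exclude dead ones, which bind XCL1 nonspecifically. Plot FLT3 intensity against XCL1 intensity for all live singlets. Gate the distinct FLT3-high XCR1-positive cluster, placing the XCR1 cutoff with a fluorescence-minus-one control. The total is the cluster's fraction of those live singlets multiplied by the viable cells recovered from the spleen.

Now open the green images of the gated cells, with a non-transgenic sample as the reference. A minority should be faint or dark. If all are clearly green, inspect the collection settings and parent gates. The size of this minority is known only approximately and may vary with age or line, so determine it for each bird.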